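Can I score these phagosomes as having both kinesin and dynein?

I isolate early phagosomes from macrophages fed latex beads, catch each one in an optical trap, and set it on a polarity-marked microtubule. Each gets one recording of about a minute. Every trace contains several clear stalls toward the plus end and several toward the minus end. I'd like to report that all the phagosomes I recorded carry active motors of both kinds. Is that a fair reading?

Yes, score them as carrying both. A single recording misleads when a cargo pulls only one way, because an opposing motor could be sitting on a part of its surface that cannot reach the microtubule. Such a cargo has to be lifted, allowed to tumble with the trap off, and tested again.

Each of your phagosomes already stalls in both directions, so both motors have shown themselves, and turning it over could not change that assignment. Use the traces you have and report how many phagosomes you recorded.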